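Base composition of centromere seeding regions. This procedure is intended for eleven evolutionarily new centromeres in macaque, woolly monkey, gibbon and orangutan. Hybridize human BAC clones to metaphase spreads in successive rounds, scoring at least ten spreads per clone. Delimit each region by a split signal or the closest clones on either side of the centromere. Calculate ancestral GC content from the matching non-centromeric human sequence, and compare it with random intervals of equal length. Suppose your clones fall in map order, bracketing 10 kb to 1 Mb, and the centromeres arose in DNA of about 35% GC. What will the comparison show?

The brackets vary a hundredfold in length, so the widest may include a good deal of DNA beyond the seeding site. This could hide an AT-rich site if its surroundings were of ordinary composition. However, primate GC content is correlated over hundreds of kilobases, and GC-poor tracts are often especially long. The flanks should therefore resemble the site and weaken the contrast only slightly. Regional composition also changes slowly among primates, making the non-centromeric human sequence a good proxy for the ancestral state.

The human genome averages about 41% GC, and intervals of these lengths have a standard deviation of roughly 4–5 percentage points. The mean of eleven random intervals will therefore have a standard error of roughly 1.5 points, against an expected difference of about six.

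The comparison should show that the seeding regions are significantly AT-rich, averaging about 35–36% GC against about 41% for the matched random intervals. An individual region may look unremarkable, but the mean of all eleven should fall well into the lower tail.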